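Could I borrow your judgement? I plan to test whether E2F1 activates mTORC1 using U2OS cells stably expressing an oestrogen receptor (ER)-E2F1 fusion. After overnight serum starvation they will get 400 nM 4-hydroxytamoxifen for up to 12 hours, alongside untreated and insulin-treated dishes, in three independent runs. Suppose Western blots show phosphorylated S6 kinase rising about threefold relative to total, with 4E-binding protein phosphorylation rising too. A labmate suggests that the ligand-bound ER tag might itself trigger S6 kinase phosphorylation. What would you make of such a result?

Treated and untreated dishes carry the same fusion, so its mere presence cancels out. What does not cancel is the liganded tag, the free 4-hydroxytamoxifen and its solvent. The insulin dishes show only that the pathway can respond.

The labmate's idea has a basis, since oestrogen receptors can signal through PI3K outside the nucleus. However, the tag is only a modified ligand-binding domain, occupied here by an antagonist, and it serves mainly to release its partner from Hsp90. It would have to produce most of a threefold rise in starved cells to overturn the interpretation, which is unlikely. Free drug is also a weak candidate, because U2OS cells have little endogenous receptor and tamoxifen's off-target effects mostly need micromolar concentrations. Solvent at 0.1% or less should contribute little.

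The result would therefore be good evidence that activating E2F1 stimulates mTORC1, with two substrates agreeing, although it would not show that the action is direct. Untreated dishes should receive vehicle and be harvested at matching times. Treating cells that express the tag alone would settle the labmate's point, and the expected outcome is little or no rise.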